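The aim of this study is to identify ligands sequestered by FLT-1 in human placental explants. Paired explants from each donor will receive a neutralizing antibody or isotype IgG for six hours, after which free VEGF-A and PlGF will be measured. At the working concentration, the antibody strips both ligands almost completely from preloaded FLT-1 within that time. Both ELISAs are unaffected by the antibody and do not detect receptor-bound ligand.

The analysis will be a standard paired comparison. Apart from turnover, a ligand's increase reflects its bound pool multiplied by the fraction released. Comparisons become misleading when an antibody frees one ligand but leaves another on the receptor, which is possible even with overlapping binding sites. This antibody removes both from existing complexes at the dose and duration planned. No further displacement testing or adjustment for unequal release is therefore required.

1. Concentrations will be read from each plate's standard curve. Both samples from a donor will be run on the same plate, and any values outside the quantifiable range will be flagged and reported.
2. Technical replicates will be averaged and normalized to explant mass, with medium volume held constant. The donor will be the unit of analysis, since explants from one placenta are not independent.
3. For each donor and ligand, the response will be calculated as log(antibody-treated concentration / isotype-treated concentration).
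4. The mean response and its 95% confidence interval will be back-transformed to a fold change. Each mean log ratio will be tested against zero, with Holm correction for the two ligands.
5. An increase will be interpreted as support for sequestration of that ligand by FLT-1.
6. An unchanged level with a narrow interval will be interpreted as a small bound pool or rapid clearance after release. A wide interval will be reported as an imprecise estimate.

The report will give absolute concentrations alongside fold changes, because the ligands may start from very different baselines. Increases will not be converted into pool sizes, as living explants continue to produce and consume both factors. Conclusions will refer to FLT-1 as a whole, since an antibody against the shared ectodomain acts on both the soluble and membrane forms.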